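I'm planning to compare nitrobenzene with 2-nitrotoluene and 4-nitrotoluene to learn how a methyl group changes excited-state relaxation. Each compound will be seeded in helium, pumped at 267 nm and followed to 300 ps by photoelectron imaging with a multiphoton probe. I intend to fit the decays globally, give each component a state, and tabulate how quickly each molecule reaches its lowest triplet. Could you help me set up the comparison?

Your table depends on a multiphoton probe registering every stage of triplet relaxation, and it misses a step in your reference compound. Dissolved nitrobenzene pumped at 267 nm has a transient absorption step of roughly 4–6 ps with no counterpart in gas-phase imaging. Calculations favor passage from T2 to T1, and T2 may ionize mainly to a cation state you cannot reach, although relaxation within T1 is also possible. A methyl group could change this step without changing your fits.

Above all, record broadband transient absorption for all three compounds with the same 267 nm pump. Cover 340–750 nm, in both hexane and isopropanol. About 10 mM works for nitrobenzene and is a starting point for the others. In the parent, look for a decay at 340–475 nm matched by a rise at 575–750 nm.

Then judge each compound separately. If no extra component appears, fast decay remains plausible. If bands shift or narrow, fit cooling first. If an extra decay and rise match while the shapes hold steady, favor a missed intermediate and calculate which cation states it ionizes to.

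Only if the spectra indicate an intermediate and those channels exceed your probe energy should you seek an extreme ultraviolet probe and examine high binding energies. That approach exposes picosecond dynamics in 2-nitrophenol, at another pump wavelength, but is unproven for nitrobenzene's step.

Compare methyl effects within one medium at a time. Nitrobenzene's slowest component lasts at least ten times longer in hexane than in the gas phase, so borrowing a solution lifetime could create a false substituent effect.

Use the images for your femtosecond singlet column, give each solvent its own picosecond column, and leave out any gas-phase arrival time for T1 that rests only on an absent signal.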